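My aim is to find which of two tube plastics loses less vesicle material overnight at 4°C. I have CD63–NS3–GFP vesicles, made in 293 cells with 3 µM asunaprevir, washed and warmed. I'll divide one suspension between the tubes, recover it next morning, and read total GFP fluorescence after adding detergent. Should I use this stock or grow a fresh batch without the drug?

Your stock's history involves halting a reaction and expecting it to pick up after purification, which it may never do. With Cre as cargo, vesicles made under asunaprevir keep nearly all of it tethered even after 72 hours of warming, for an undetermined reason. Your GFP may well be tethered too. That matters when soluble cargo is needed, and then you would omit the drug, since cleavage seems slow enough to allow loading anyway.

But GFP fluoresces whether attached or free, and both plastics receive the same suspension. The proportion cleaved can't change which tube returns more of it. Use the stock you have, put equal volumes into replicate tubes, and choose the plastic that gives the higher recovered fluorescence.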